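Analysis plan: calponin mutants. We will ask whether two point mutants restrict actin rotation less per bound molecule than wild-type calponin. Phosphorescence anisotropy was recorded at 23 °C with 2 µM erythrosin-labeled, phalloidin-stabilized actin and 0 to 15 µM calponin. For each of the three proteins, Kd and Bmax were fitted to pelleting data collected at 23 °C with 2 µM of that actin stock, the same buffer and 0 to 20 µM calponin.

Occupancy will be calculated from the existing fits. Cosedimentation constants can mislead when carried to a different actin concentration, sometimes for just one construct in a set. Here, each protein was pelleted with 2 µM actin under the optical conditions, across the full titration, so no further binding measurements are needed.

For each sample, we will solve v = Bmax·L/(Kd + L), where v is calponin bound per protomer and free calponin L equals total calponin minus v × 2 µM. We will then plot rotational amplitude against v and compare the proteins at equal occupancy.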